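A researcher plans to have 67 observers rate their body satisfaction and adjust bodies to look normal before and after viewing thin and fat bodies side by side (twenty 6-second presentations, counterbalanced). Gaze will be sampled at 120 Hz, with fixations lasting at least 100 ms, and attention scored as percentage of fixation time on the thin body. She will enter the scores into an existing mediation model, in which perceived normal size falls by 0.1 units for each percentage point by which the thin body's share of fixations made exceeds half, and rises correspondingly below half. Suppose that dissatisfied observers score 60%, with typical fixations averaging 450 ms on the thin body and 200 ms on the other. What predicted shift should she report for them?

The planned score and the model's input are different quantities. The score is the share of fixation time spent on the thin body, whereas the model uses the share of fixations made. They are interchangeable only when fixations on the two bodies have the same mean duration. A small difference in duration would hardly matter, but a 60% time share corresponds to fewer than half of the fixations once those on the thin body are more than 1.5 times as long. Here they are 2.25 times as long, so the direction of the prediction changes.

In an illustrative 9 seconds of accumulated fixation time, 5.4 seconds fall on the thin body and 3.6 seconds on the other. Dividing by the mean durations gives 12 fixations of 450 ms and 18 fixations of 200 ms. The thin body therefore receives 12 of 30 fixations, or 40%. Entering 60 directly would predict a fall of 1.0 unit, but the correct input lies ten percentage points below half.

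Sampling is unlikely to disturb this conversion. At 120 Hz the timing resolution is about 8 ms, which is tiny beside the 250 ms difference in duration. The 100 ms cutoff may discard some brief glances, probably more on the other body, but restoring them would lower the thin body's share further.

She should report a predicted rise of about 1.0 unit in perceived normal size, calculated as 0.1 × (50 − 40). For the final analysis, each observer's share should be computed directly from fixation counts, since conversion from group averages is approximate. This is the prediction of the count-based model, and whether counts or viewing time better explain the actual shift must be judged from the body adjustments.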